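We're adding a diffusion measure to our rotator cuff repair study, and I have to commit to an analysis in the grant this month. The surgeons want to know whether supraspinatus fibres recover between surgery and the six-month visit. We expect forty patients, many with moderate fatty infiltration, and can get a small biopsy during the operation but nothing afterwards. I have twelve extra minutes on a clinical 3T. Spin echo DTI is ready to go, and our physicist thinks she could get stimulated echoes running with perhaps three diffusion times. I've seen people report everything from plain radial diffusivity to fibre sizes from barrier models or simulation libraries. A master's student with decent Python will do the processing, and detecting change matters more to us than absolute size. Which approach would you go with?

I'd use stimulated echoes, with change in radial diffusivity at one long diffusion time as the primary outcome, and name spin echo DTI as the fallback. At spin echo times, water moves only about 10 µm, whereas by 300 to 400 ms much more of it meets membranes, improving sensitivity to fibre size. Your student can fit the tensors in DIPY.

Spend two minutes on Dixon and ten on diffusion times near 50, 150 and 350 ms, giving the longest the most averages. Start with 12 directions, b around 400 to 500 s/mm², 3 × 3 × 5 mm voxels and minimum TE. Use the full b-matrix, since stimulated echo reference images carry appreciable diffusion weighting.

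Fat is your main threat because it lowers diffusivity and mimics atrophy. Combine SPAIR with gradient reversal if available, take the median within an eroded muscle mask, and adjust for Dixon fat fraction. Repair also changes muscle length and oedema, so record retraction and retears, and report axial diffusivity. A mainly radial rise is better evidence of larger fibres than a rise in both.

Before recruitment, scan eight to ten people twice, including some with fatty muscles and a postoperative shoulder to check anchor artefacts. State in the grant that you'll switch to spin echo radial diffusivity if repeat variation exceeds, say, 5%. Forty complete pairs give 80% power for about 0.45 standard deviations of the change, or 0.5 with typical dropout.

Keep barrier model size exploratory, with D0 fixed and tau constrained, because three noisy points barely constrain it. Setting D0 equal to axial diffusivity probably underestimates size, so start near 0.9 times the long-time value. That ratio suits healthy legs and may differ here, so check that any change survives shifting D0 by ±10%. The model becomes worthwhile with five or more times and good signal, when you can also calibrate D0 from free fits to region-averaged radial diffusivity. Simulation libraries face the same limit. Use the biopsy to check baseline diffusivity against minimum Feret diameter, though it cannot validate change.

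Ask the surgeons about an extra scan around two to six weeks after repair. It would help separate recovery from the effect of pulling the muscle back to length.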